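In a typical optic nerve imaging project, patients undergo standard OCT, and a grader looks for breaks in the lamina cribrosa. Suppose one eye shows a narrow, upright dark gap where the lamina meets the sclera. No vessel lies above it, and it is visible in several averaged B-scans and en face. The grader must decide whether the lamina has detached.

**1. Do these observations establish detachment?**

No. They argue against noise and vessel shadow, but scleral birefringence passes all these checks. Collagen changes the polarization of returning light, and standard OCT misses whatever no longer matches its reference beam. Attached tissue can therefore look dark in every view.

**2. What comparison separates the explanations?**

Acquire a dense volume with polarization-diversity detection and equal reference power in its two orthogonal channels. From their complex signals, form |E1 + E2|² and find the original gap, which confirms that you have the right slice. Then display that slice as |E1|² + |E2|², which is independent of polarization. Filling indicates artifact, while persistence without shadowing supports detachment. Verify this in both en face images.

**3. What can the grader say without that equipment?**

The grader should name the scanner and record a suspected defect for which birefringence artifact remains possible, listed apart from central holes. Most such gaps are probably real, but the evidence is sparse, so conclusions should be retested with some marginal gaps counted as intact.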